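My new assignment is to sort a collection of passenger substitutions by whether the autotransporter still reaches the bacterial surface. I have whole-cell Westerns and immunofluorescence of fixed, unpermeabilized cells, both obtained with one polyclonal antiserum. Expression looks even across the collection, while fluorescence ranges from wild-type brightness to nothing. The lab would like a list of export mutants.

A list copied from the dark samples could include fully exported, functional proteins. Blots detect unfolded chains, whereas staining needs epitopes accessible in the fixed fold. A single change can apparently conceal all of those. This rests on limited evidence, so I cannot guess how many samples are affected and must test each dark one.

I will expose intact, unfixed cells to proteinase K, initially 20 µg/mL at 10^9 cells/mL and 37°C, long enough to remove wild-type passenger without losing a protease-sensitive periplasmic marker. Stopped digests go on a blot beside untreated cells, where the antiserum still works. I will also co-stain for a small tag placed away from the substitutions, checking expression and including wild-type, untagged and export-defective controls. If the passenger is normally shed, I will blot filtered, precipitated medium and check for lysis.

Evidence of exposure, ideally from two tests, takes a mutant off the list. It belongs there only if every applicable test is negative and permeabilization makes it digestible. Discordant cases stay undecided.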